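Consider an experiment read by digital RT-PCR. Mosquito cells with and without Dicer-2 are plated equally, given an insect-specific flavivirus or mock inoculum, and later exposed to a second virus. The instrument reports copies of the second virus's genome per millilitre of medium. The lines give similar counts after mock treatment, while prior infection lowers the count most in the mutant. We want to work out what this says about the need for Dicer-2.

Start with where the copies come from. In a simple model, the challenge-only count is C = N × q, where N is the number of cells and q is each cell's contribution.

Prior infection can multiply this output by two fractions. One, b, is what remains after genuine exclusion. The other, h, is what remains after cell loss and sickness. The pre-infected count is therefore P = N × q × b × h, and measured suppression is:

E = log10(C / P) = −log10(b) − log10(h).

The question concerns b, but the instrument gives only the sum. Equal plating fixes N, and agreeing challenge-only controls check N × q. Neither constrains h, which can collapse after challenge when a normally benign virus grows unchecked by RNA interference.

Now set b = 1 in the mutant, meaning that exclusion has vanished. A small h still makes E large. Strong suppression therefore cannot show that Dicer-2 is dispensable, let alone that it opposes exclusion. The procedure follows from this.

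1. Look for damage independently. Follow both lines with the first virus alone through the sampling day, using microscopy and MTT.
2. Calculate viability within each line as 100 × infected signal / mock signal.
3. Match densities at challenge and report E beside viability, marking counts near the detection limit. Do not divide by viability as a correction, because virus output need not be proportional to MTT signal.
4. Compare exclusion only if both lines remain comparably healthy. If the mutant is sicker, its extra suppression probably reflects damage and the gene's role stays unknown. Without viability data, damage is the leading untested explanation.
5. Seek supporting evidence from an unrelated challenger and from recovered, persistently infected cultures. The latter also produce less first virus, so both b and h may change.
6. Test RNA interference in healthy, competent cells using first viruses with and without sequence shared with the challenger. Any advantage should vanish with an unmatched challenger, and 21-nucleotide RNAs should map to both strands of the shared region.

The experimental support is limited and correlational, so use step 1 to learn whether damage matters in your cells.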